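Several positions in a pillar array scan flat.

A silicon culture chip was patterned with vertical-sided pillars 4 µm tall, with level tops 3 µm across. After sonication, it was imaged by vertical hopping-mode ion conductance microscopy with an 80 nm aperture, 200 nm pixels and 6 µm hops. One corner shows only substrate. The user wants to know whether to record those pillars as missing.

The tops are 3 µm across, spanning fifteen pixels and dozens of aperture widths. Steep features can vanish from vertical scans when their tips are too small to sample and their walls obstruct too little current to stop the pipette. Here, any standing pillar would present a broad face directly to the aperture and trigger the setpoint on many successive hops, which are also high enough to clear it.

Record the pillars as missing. Continue scanning vertically, count empty positions against the layout, and measure surviving pillars from top to neighboring floor.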